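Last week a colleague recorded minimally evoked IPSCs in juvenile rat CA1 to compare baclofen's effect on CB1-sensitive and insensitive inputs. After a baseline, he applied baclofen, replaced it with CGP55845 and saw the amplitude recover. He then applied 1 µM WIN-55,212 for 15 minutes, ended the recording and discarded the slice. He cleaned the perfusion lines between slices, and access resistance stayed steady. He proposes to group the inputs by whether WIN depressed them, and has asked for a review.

A hasty verdict would reject these baclofen measurements because of the long WIN exposure, and would waste sound data. WIN is lipophilic and does wash out poorly after 15 minutes. That causes trouble when another drug must afterwards be tested on the same input. In that case, one would try 1 µM for two minutes at 10-12 ml/min and about 32 °C, wash for around five minutes, and verify recovery before continuing.

Here, WIN came last. Baclofen had already been measured and reversed, and each slice was then thrown away. Lingering WIN cannot alter an earlier measurement, so shortening the application would not protect anything. The longer exposure also supplies more sweeps for judging a variable response.

He should go ahead as proposed. For each input, he should average the final minutes in WIN, including failures, and compare that mean with equally long stable periods just before WIN. Inputs depressed beyond their ordinary fluctuation count as sensitive. He can then compare the groups' baclofen responses, each expressed relative to its original baseline.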